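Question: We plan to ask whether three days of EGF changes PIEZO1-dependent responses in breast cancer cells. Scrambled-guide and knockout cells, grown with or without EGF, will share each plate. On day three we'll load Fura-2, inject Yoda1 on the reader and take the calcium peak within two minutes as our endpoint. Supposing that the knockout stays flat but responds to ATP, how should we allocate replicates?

Best answer: A multi-day experiment with a minutes-long specificity control can be trouble, because prolonged exposure may let a compound act beyond its target. With Yoda1, late protein changes sometimes survive a knockout that silences calcium. Results vary between labs, so check such endpoints if you ever add them.

That requires time in the compound, however. Your three days belong to EGF. Yoda1 is present for two minutes, and the knockout tests the very response you'll report.

Replicate as usual, with at least three independent experiments, each containing all four groups. Average replicate wells, compare peaks matched by experiment, and report the response as PIEZO1-dependent.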